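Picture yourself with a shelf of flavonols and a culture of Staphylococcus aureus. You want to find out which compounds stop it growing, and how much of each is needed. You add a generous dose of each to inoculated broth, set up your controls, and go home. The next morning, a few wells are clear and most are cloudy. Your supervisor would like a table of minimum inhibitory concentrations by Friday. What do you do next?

Dilute every compound, including the apparent failures, in twofold steps from 512 to 8 micrograms per milliliter, and read every well. You probably expect more compound to inhibit more. Yet some flavonols can prevent growth at one concentration and let it return just one or two doublings higher. Along the row you would see cloudy, clear, then cloudy again. Your generous dose may have overshot.

Why keep the high end? Other flavonols need it, and myricetin can kill there with no regrowth.

Keep the solvent equal, subtract a cell-free blank for each dose, and follow up anything that cuts growth by about half at any concentration. In Friday's table, put the lowest concentration that repeatedly prevents growth, diluting further if your bottom well is clear. Note any higher doses that allow growth. Write "greater than" only when the entire row grows.

The evidence for these windows is slim, and different laboratories get different answers. Check yours by repeating the row and measuring optical density hourly for a day.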